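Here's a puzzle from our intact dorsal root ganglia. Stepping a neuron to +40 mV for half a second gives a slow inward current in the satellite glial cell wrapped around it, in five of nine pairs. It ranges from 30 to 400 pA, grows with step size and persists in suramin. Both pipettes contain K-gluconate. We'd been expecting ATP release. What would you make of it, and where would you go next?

My best bet is potassium leaving the neuron and accumulating in the narrow space beneath the glial sheath. Satellite cells have a large Kir4.1 conductance, so a local rise produces an inward current that grows with neuronal outward current. Differences in wrapping could explain both the range and the four failures.

Gap junctions come next, and a released transmitter third. ATP is less likely now, though suramin blocks some receptors poorly, including P2X4 and P2X7. I would go in this order:

1. Look at your existing traces. Potassium accumulation should build with neuronal outward current and decay slowly after the step, often alongside an inward neuronal tail. Junctional current should start and stop almost with the voltage. A failed neuronal seal might mimic either, by letting the step drive pipette potassium onto the glial cell. Confirm that the same sweeps, before leak subtraction, show neuronal capacity transients and voltage-gated currents. Exclude those with a huge holding current and a straight current-voltage line through the origin. Symmetric glial on and off jumps, with a time constant matching the glial cell's own step response, add suspicion.

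2. Apply equal depolarising and hyperpolarising steps, such as 60 mV each way. Coupling should give roughly mirrored responses, whereas accumulation should appear only when potassium channels open. This is cleaner than carbenoxolone, which also blocks pannexins.

3. Add 100 µM barium to block glial Kir channels. The response should shrink substantially while neuronal outward current is largely preserved. Separately, record the glial zero-current potential just after a step without barium. A depolarisation of 18 mV would suggest roughly doubled potassium.

4. Replace potassium in the neuronal pipette only with NMDG, or caesium plus TEA. This is the strongest test, because it removes the source. It would also abolish pipette potassium ejection, so you still need the seal check. Confirm that calcium current survives, and interleave several control pairs, since nearly half fail anyway. Repatching a responsive neuron is better still.

5. If the response survives without potassium efflux, try a P2X7 antagonist such as 10 µM A-438079, then calcium-free saline to test for vesicular release. Calcium removal alone is ambiguous because it also reduces calcium-activated potassium current.

If it is potassium from the neuron, repeat with action potential trains at 10 to 50 Hz. Half a second at +40 mV is an extreme stimulus, and trains will show whether the signal matters during normal firing.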